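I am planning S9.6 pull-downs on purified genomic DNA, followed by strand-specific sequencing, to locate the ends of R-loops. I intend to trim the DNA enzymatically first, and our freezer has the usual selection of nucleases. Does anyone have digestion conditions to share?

Use mung bean nuclease: 5 U in a 100 µl reaction, left overnight at 37 °C. It clears away the displaced strand and cuts where hybrid meets duplex, yet leaves most hybrid available for pull-down.

Restriction enzymes would mainly give you edges at their own sites. S1 is the tempting alternative, but expect shifted boundaries and less trustworthy strand-specific maps, although other conditions might suit it better.

That dose is for TaKaRa enzyme and Arabidopsis DNA. Otherwise, try doses around it and keep one that tightens edges while retaining known peaks.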